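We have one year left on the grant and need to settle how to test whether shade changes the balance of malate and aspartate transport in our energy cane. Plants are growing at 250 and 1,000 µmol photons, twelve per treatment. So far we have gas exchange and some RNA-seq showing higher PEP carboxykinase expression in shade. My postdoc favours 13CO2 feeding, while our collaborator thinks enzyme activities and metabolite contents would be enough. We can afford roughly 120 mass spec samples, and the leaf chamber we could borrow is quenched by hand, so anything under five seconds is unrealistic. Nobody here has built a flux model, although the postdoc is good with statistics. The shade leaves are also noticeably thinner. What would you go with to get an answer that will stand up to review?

Go with 13CO2, supported by enzyme assays. Contents and activities alone can't show flux, and five seconds is workable without a full model.

1. Spend 24 samples piloting the quench and timing.

2. Use 72 on six plants per treatment at 0, 5, 10, 20, 60 and 300 s, under growth light. Compare malate's share of initial absolute 13C incorporation, a ratio that cancels leaf thickness, with plant as a random effect.

3. Use the last 24 at 5 and 10 s with the light levels swapped, to separate acclimation from immediate light effects.

4. Assay PEP carboxykinase, NADP-ME and aspartate aminotransferase, per area and per chlorophyll.

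Describe the outcome as a shift in labelling consistent with altered transport, because aspartate also gains label by exchange.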